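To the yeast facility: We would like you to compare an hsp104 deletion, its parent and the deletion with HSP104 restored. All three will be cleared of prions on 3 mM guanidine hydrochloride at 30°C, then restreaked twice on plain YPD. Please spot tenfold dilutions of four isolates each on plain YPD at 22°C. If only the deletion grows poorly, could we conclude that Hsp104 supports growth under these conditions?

Thanks for the details. Whenever an inhibitor appears in a plan to assign a function, we ask whether it could reach the readout by another route, since that effect would be charged to its target. Guanidine can do so. The dose that wild type tolerates at 30°C can stall it near 22°C, particularly in dilute spots, giving a false impression that Hsp104 is needed.

That requires cells to be growing on the drug in the cold. Yours will have left it two restreaks earlier, and the assay plates contain none.

So yes, a consistent defect that disappears when the gene is restored would support a role for Hsp104 in this background at 22°C. We will spot the strains as requested and photograph them at matched times.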